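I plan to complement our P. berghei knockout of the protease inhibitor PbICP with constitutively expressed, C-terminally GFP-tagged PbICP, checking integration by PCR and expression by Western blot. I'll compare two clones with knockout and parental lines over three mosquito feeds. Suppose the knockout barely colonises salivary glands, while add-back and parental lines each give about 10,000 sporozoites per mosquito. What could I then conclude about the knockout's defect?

The add-back tests whether the defect comes from losing PbICP or from something else acquired while making the knockout, such as an unrelated mutation or disruption of a neighbouring gene. Those other faults would remain when PbICP was supplied again, so gland numbers would stay low.

GFP is about as large as the inhibitor domain, so could it block protease binding or spoil folding? That would matter if complementation failed, because PCR and a Western blot cannot distinguish active from inactive protein. Here, though, an inactive fusion would leave the add-back looking like the knockout, whereas it gives about 10,000 sporozoites per mosquito, matching the parent. The tag could weaken a rescue, but it offers no plausible way to create one. Even if it reduces activity somewhat, the construct evidently supplies enough for this step, so an untagged version is unnecessary for this conclusion.

Agreement between two clones makes a chance compensating change very unlikely, and three feeds guard against an unusually good or poor batch of mosquitoes. The counts measure the overall outcome, covering everything from sporozoite formation to gland entry.

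I could therefore conclude that the knockout's defect is caused by loss of PbICP. The protein is required for normal salivary gland colonisation, and constitutively expressed PbICP-GFP is sufficient to restore it to parental levels.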